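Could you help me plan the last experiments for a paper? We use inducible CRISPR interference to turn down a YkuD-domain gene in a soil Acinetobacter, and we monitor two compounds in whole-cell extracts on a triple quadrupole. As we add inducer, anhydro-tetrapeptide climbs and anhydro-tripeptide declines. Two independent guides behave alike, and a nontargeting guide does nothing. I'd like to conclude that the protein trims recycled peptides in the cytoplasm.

Your titration ties the effect to the gene, but two enzymes could give that dose response. One is the cytoplasmic L,D-carboxypeptidase you propose. The other is a periplasmic L,D-transpeptidase, whose depletion leaves fewer tripeptide stems in the wall and hence in everything the wall releases. Compare fully induced cells with the nontargeting control after several generations, so that old wall has been diluted.

1. Add transitions for UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide, and reinject your extracts, since your targeted runs did not record them. Do this first. When trimming fails, Mpl ligates intact tetrapeptide to UDP-MurNAc, so that precursor should become abundant as the pentapeptide declines. Transpeptidase depletion should not cause this buildup.

2. Isolate sacculi and digest them with muramidase. A transpeptidase knockdown should lose 3-3 cross-links, tripeptide stems and glycine-exchanged stems, and live cells should incorporate less fluorescent D-amino acid along their sides. A carboxypeptidase knockdown should keep its labeling and may have more 3-3 links despite lower overall cross-linking. Compute the overall figure from molar percentages as dimers + 2 × trimers + 3 × tetramers.

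3. Repeat the knockdown and control in an ampG deletion, sampling both pellet and spent medium. With import blocked, depleting a cytoplasmic enzyme should no longer move anhydro-tetrapeptide, and the UDP-tetrapeptide should sink below the UDP-pentapeptide without necessarily vanishing. A continued anhydromuropeptide response suggests action before import.

4. Run a signal-peptide prediction and image a fluorescent fusion that you have shown to be intact and functional. Assay purified protein beside a known L,D-carboxypeptidase, looking for conversion of disaccharide-tetrapeptide to tripeptide with no action on pentapeptide.

These expectations rest on limited evidence, so look for agreement in direction across the tests. Redundant transpeptidases, periplasmic carboxypeptidases or an Mpl that refuses tetrapeptides could blur them. Your present data support saying only that the gene influences the balance of tetrapeptide and tripeptide turnover products.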